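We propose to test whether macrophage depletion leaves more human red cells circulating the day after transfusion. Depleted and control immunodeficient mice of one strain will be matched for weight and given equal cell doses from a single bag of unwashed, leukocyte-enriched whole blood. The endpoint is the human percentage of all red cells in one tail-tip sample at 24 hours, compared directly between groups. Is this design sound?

The design is sound. This kind of blood causes difficulty when later readings are divided by an early one. In NSG mice, its red cell frequencies can rise over the first 2–4 hours, so a 5-minute reference can inflate calculated survival. Our endpoint is a raw next-day frequency in hosts matched for dose and weight, and that comparison needs no baseline.

The work will proceed as follows.

1. Animals will be weighed and randomly allocated so that the groups have similar weights. This keeps the pool of mouse red cells, against which human cells are counted, comparable.

2. The bag will be mixed gently before each dose is drawn, and injections will alternate between groups. Equal dosing is the most important control, since a dose difference could by itself alter the endpoint. Failed injections will be recorded immediately and excluded under a rule set beforehand.

3. Each mouse will be sampled 24 hours after its own injection, using the same tail-tip technique.

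4. All samples will be stained and gated identically by someone unaware of the allocation. Blood from an untransfused mouse will define background staining.

5. The outcome for each animal will be 100 × human red cell events ÷ total red cell events.

6. We will plot every animal's value and report the difference between group means with a 95% confidence interval, using Welch's method and treating the mouse as the experimental unit.

7. The result will be described as the frequency of circulating human red cells at 24 hours. It will not be converted into a half-life or a percentage of the injected dose.

We will go ahead with the single bleed. If the depleted group is higher and the interval excludes zero, we will conclude that depletion raises the next-day frequency of human red cells.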